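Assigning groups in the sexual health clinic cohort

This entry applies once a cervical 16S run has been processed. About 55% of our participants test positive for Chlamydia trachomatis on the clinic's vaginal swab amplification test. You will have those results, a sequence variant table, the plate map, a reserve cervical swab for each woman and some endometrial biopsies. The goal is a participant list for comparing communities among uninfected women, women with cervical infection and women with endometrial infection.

1. Retest every clinic-negative woman who has chlamydial reads before making her a control. Search all unfiltered libraries, then run replicate C. trachomatis qPCR on a separate extraction of her reserve swab and any biopsy. The clinic's lower detection limit is no reason to delete the reads, because its swab may never have collected the organism. In a cohort like ours, most such women are likely to be infected.

2. Make sure the search could have worked. Some vagina-specific databases cannot assign Chlamydia. If ours cannot, add references and repeat step 1.

3. Put blanks and women negative by both methods on the qPCR plates. Support for a high confirmation rate is still sparse, and similar positivity in these women would undercut our confirmations.

4. Compare the discordant fraction with p(1−Se)/[p(1−Se)+(1−p)Sp], the expected fraction of negatives who are infected. Here p is prevalence, Se is clinical sensitivity and Sp is specificity. Taking Sp as 1 and Se from 0.90 to 0.98 gives us about 2–11%. A fraction within this range needs no explanation beyond missed infection.

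5. Inspect the plate map and sequencing blanks. Contamination stays a leading suspect if blanks have comparable counts or reads cluster around high-burden wells. The same holds at any recruitment site with low prevalence.

6. Record confirmed women as infected, so that they do not blur the control group. Preserve the clinic label for a sensitivity analysis. Confirmation means that DNA is present and does not show live organisms.

7. Enter endometrial status in its own column, because cervical results cannot settle it. Omit unresolved women from upper-tract comparisons only.

8. Leave clinic positives as positives when reads are absent. Sequencing catches some misses but is much less sensitive overall.

9. Calculate the Spearman correlation between read abundance and qPCR burden among infected women. Real signal should rise with burden, although agreement will be only moderate.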